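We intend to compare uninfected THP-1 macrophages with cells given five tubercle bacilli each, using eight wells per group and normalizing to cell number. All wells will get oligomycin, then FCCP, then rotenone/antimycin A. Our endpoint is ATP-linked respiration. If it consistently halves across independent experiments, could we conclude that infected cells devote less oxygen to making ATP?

With any background-corrected result, ask whether the background could have changed between the reading and the blank. It can in your cells: FCCP and then the inhibitors may send oxygen use above its initial rate, probably by triggering an oxidative burst. That can yield negative basal respiration and proton leak, which is why those two need blanks from wells lacking FCCP.

To do harm, though, the final rate has to enter your answer. ATP-linked respiration is basal respiration minus leak, so the background cancels, leaving two readings taken before FCCP arrives. Your conclusion would hold. Keep your layout, and report the last baseline rate minus the oligomycin minimum.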